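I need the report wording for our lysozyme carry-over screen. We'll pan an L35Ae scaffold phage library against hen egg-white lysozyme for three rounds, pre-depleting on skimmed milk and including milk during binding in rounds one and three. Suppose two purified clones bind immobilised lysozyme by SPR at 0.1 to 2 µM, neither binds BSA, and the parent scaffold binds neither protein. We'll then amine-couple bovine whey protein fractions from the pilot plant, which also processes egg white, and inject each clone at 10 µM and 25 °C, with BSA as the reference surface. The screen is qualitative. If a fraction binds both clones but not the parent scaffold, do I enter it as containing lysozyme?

The proposed entry requires that lysozyme be the only component of a whey fraction able to bind both clones. The controls establish less than that. A negative parent implicates the altered binding surface, and a negative BSA result excludes one protein. Neither tests the major whey proteins, and two clones from the same selection may share a cross-reactivity.

The strongest defence is the milk depletion, which should have removed whey binders. However, milk protein is mostly casein, so a milk-coated surface presents whey proteins poorly. Soluble milk in two rounds supplies real competition, but weak cross-reactors can still be recovered on densely immobilised lysozyme, especially if display is multivalent. Depletion thus reduces the risk without demonstrating specificity.

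There are also credible competing ligands. Alpha-lactalbumin shares lysozyme's fold, while beta-lactoglobulin is abundant and binds hydrophobic partners. Processing and amine coupling may expose surfaces absent from the milk used in panning. At 10 µM clone, even a dissociation constant of 100 µM gives about 9% occupancy. A major protein at that occupancy would yield roughly ninety times the signal of saturated lysozyme present at one thousandth of its abundance. Cross-reaction could therefore dominate while every stated control behaved normally.

Bulk refractive effects and general matrix binding are largely covered by the reference and parent injections. Competition with soluble lysozyme would not resolve the remaining ambiguity, because occupying the clone's binding site would also block a cross-reacting whey protein. Identification needs evidence independent of that site.

Do not enter the fraction as containing lysozyme. Report: "Binding detected with both lysozyme-selected clones but not the parent scaffold. Lysozyme unconfirmed; cross-reaction with whey proteins not excluded." Upgrade the entry only after LC-MS/MS identifies hen lysozyme-specific peptides. Cross-reaction is a substantial but unproven risk, while the insufficiency of these controls is clear.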